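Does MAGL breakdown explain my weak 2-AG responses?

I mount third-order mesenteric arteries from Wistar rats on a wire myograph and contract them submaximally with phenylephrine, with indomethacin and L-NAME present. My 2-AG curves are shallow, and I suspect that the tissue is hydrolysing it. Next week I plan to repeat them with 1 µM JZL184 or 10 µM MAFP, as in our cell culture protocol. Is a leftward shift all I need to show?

Lower both concentrations first. JZL184 above 300 nM and MAFP above 30 nM can relax these arteries themselves. That lost tone could look like a leftward shift or leave too little contraction to measure against. Extra phenylephrine may restore tension without removing the confound.

Use 300 nM JZL184 or 30 nM MAFP for 40 minutes. Both bind covalently, so inhibition builds with time, and this exposure is enough to enhance 2-AG relaxation.

The exact ceilings are poorly documented, so first follow contracted rings with inhibitor alone or vehicle for as long as a curve takes. Go lower if the inhibitor reduces tone.

Then add 2-AG cumulatively from 1 nM to 10 µM. Compare pEC50 values if the curves plateau, and areas under the curves otherwise. Look for enhancement with both inhibitors, since MAFP also blocks other hydrolases. Anandamide responses should not increase, and 3 µM capsazepine should nearly abolish the 2-AG response. If nothing shifts, incubate longer or verify enzyme inhibition before using more drug.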